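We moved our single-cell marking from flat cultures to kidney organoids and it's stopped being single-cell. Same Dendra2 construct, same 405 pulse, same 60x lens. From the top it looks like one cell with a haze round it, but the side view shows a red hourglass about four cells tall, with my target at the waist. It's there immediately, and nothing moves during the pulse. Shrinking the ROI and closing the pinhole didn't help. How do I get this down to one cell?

The hourglass is your 405 beam, which converts Dendra2 throughout the cones above and below the focus. Flat cultures had no cells there. The pinhole only filters detected light, and a smaller ROI leaves the cones intact.

Try primed conversion, where blue light briefly primes Dendra2 and red light converts it, mainly at their shared focus. An ordinary confocal can do this without beam-separating optics:

1. Use about NA 1.3, ideally silicone rather than oil, and cells around 20 µm from the coverslip, at most about 50. Lower NA or greater depth lengthens the converted zone.
2. Set 473 nm to 2 to 4 µW and 635 nm to 1 to 2 mW, measured at the sample.
3. Scan a central 4 to 5 µm circle with both on simultaneously, at about 2 µs per pixel, for several seconds to a minute. If it's faint, scan longer, since more blue bleaches Dendra2.

Organoid scattering may spoil confinement, so check side views and cell health on spares.

Otherwise, lower the 405 dose, because the target saturates while its neighbours keep converting. Test a half, a quarter and a tenth on fresh, shallow cells. One bright cell with faint neighbours is often enough for tracking. Ordinary two-photon conversion is inefficient with Dendra2.

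If neither works, I'd make mosaic organoids, mixing about 1 to 5% Dendra2 cells with unlabelled cells before aggregation. Pick a green cell with no others above or below it, and your existing pulse should mark only that one.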